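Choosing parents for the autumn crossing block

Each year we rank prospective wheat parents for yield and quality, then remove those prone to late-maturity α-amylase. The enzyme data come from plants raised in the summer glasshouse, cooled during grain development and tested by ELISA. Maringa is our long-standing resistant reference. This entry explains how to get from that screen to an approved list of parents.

The detail that matters is that Maringa is cooled after growing warm. Its 7B (LMA-1) resistance may then fail, so using it as the benchmark could admit susceptible parents.

1. Use Hartog and Janz as negatives, because they ordinarily remain low after cooling.
2. Replicate all controls, including tall and semi-dwarf susceptibles, with and without cooling, to reveal induction. Cool them alongside the parents about 28 days after anthesis, and record the drop.
3. Compare the two Maringa sets for baseline and severity only. Reports from other laboratories conflict, so check its response here.
4. Rerun unless the negatives hold near their uncooled levels and cooled susceptibles are plainly higher, since approval depends on that separation.
5. Approve parents at or below the cooled negatives' mean log optical density plus three standard deviations. Recalculate every run, because induction varies, and validate this convention locally.
6. Retest tall near misses, because semi-dwarf negatives may be strict.
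7. Before excluding summer-only failures, grow them unshocked under 22–23°C days and 15°C nights, because summer shocks can reorder candidates.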